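What else leaves when you wash a sample? Biochemists rinse a kinase, stalled on its target protein, before asking which regulators release it. The proteins stay together, but the rinse probably removes ADP, a small molecule occupying the enzyme. Its fuel, ATP, then triggers release unaided, and the regulators look unnecessary. An assembly can survive washing without the small part that governs its behaviour.

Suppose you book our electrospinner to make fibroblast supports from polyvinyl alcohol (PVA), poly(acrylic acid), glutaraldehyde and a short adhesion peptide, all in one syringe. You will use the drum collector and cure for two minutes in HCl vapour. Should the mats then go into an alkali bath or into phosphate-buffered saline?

Any bath that lets acid escape offers other small, untethered molecules a way out. Your cured fibres persist like the protein pair, while the peptide slips away as ADP is thought to. Saline-washed mats look sound but hold cells no better than plain PVA, so a good peptide seems inactive.

Kinase users can reload ADP afterwards. Here we advise preventing the loss, which alkali does without a coupling step, by an unknown mechanism. Store the cured mats dry under vacuum, and make their first soak 1 M NaOH for 12 hours at room temperature. It is corrosive, so protect your skin and eyes. Do not pre-rinse in water, saline or medium. Afterwards, wash in culture medium until the pH matches that of unused medium.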